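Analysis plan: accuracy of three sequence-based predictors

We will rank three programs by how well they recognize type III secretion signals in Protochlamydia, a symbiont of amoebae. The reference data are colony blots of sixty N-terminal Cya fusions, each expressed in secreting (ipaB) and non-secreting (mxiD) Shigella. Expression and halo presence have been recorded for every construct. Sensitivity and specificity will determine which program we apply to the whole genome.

Halos arise when enough exported protein accumulates around a colony, and real substrates can fall short. Labeling these negative would penalize correct predictions.

Before ranking, we will therefore immunoblot liquid-culture pellets and concentrated supernatants for every halo-negative fusion in both strains. Labels will follow the share secreted, corrected for concentration and compared with known secreted and non-secreted fusions. Clear ipaB-only export will count as positive. Absence, or a trace despite very high expression, will count as negative. Constructs showing lysis, failed expression, failed IpaD secretion or mxiD release will remain unresolved.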